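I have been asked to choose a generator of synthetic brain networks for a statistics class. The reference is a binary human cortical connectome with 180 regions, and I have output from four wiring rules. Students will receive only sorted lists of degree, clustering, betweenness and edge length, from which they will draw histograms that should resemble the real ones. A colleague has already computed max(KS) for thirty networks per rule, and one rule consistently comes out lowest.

The students get sorted lists, so region identity never enters the exercise. I would worry if anyone meant to read anatomy from these networks. Max(KS) punishes misplaced short edges more than misplaced long ones, although the long ones do more to decide where hubs sit, so anatomical claims need a separate check of long-range accuracy. Here a hub could move across the cortex without harming the lesson, provided the histograms match, and that is what the score measures. I will take the rule with the lowest mean max(KS) and export the lists.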